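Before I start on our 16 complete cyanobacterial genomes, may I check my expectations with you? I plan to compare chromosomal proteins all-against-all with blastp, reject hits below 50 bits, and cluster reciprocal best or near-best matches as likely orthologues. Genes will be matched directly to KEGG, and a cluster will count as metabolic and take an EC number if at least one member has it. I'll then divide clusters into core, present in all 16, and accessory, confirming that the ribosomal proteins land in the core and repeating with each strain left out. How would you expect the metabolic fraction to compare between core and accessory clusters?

Your clusters are built from sequence similarity, and the KEGG labels are added afterwards, so the comparison comes down to which kinds of genes every strain keeps. All 16 will need central carbon metabolism and the synthesis of amino acids, nucleotides, cofactors and pigments, which are rich in well-characterised enzymes. Accessory clusters tend to hold hypothetical proteins, mobile elements, defence systems and regulators, with a smaller share of specialised enzymes.

I did wonder about members of one cluster receiving conflicting EC numbers. But likely orthologues matched against the same database should mostly agree, and a cluster with two competing numbers still counts as metabolic under your rule. A conflict could blur which reaction it catalyses, but it wouldn't move the fraction you're measuring.

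So I'd expect the metabolic fraction to be clearly higher in the core than in the accessory clusters. Leaving out each strain should enlarge the core a little, or more for a reduced or divergent genome, while preserving that contrast. I'd go ahead as planned.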